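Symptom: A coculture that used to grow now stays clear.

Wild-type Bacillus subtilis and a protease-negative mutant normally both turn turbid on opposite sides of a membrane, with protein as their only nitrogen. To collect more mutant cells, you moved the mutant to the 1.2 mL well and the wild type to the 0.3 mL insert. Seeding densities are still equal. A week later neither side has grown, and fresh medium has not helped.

Likely cause: The move raised the mutant's share from 20% to 80%. Mutants consume digestion products across the membrane without making enzyme, probably leaving the wild type too little to multiply. Remaking the medium leaves that ratio unchanged.

Fix: Multiply density by volume for each side, then divide mutant cells by total cells. Bring this fraction back to 0.2 or below by restoring the old layout. To keep the new one, try seeding the wild type at sixteen times the mutant's density.

Confirm: Set the wild-type insert over cell-free medium. Improved growth points to suppression by the mutant. Repeat the pairing on glutamate, where both should grow within about three days. Clear cultures may contain spores, so do not assume they are dead.

Limits: Reports differ among labs and species, and some mixtures eventually equal or beat pure producers. Test several ratios and protein concentrations without changing positions. Allow nine days initially for static plates at 30°C, and let every growing mixture level off before judging its yield.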